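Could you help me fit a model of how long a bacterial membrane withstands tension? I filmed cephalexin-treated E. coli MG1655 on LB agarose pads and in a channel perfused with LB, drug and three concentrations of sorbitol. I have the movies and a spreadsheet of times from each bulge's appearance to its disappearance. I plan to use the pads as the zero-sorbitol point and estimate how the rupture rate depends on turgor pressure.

Replace that zero point before fitting. Even gentle flow can detach bulges, which stop growing and persist. Membrane tension is pR/2, for turgor pressure p and bulge radius R, so halting growth can delay rupture. Your model would attribute that delay to lower pressure.

1. Collect a zero-sorbitol series in the same channel, matching flow rate, drug and medium switch.
2. Rescore the movies, starting each clock when the radius exceeds 0.2 μm. Mark detachment when a gap opens or the bulge moves independently of its cell.
3. Separate disappearances into ruptures and losses from view. Censor the losses, along with bulges intact in the final frame.
4. Fit rupture to the attached portion of every track, with detachment as a competing outcome. Deleting whole tracks would bias the fit, because longer-lived bulges have more chances to detach.
5. Report detached fractions at each concentration, show lifetimes with and without those bulges, and bootstrap cells for parameter intervals.

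Evidence for the flow effect is limited, so check whether your longest radius traces flatten after separation.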